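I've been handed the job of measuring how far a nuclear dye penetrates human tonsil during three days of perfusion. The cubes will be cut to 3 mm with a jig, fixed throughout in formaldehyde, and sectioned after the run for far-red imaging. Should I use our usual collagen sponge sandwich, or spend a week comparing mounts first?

Uneven cube size would be most people's worry in a penetration measurement, but the jig takes care of that.

Tonsil, sponges and days of flow do make me pause, because a current can carry off whatever is lightly held. Living tonsil in that mount sheds lymphocytes, probably because they're poorly anchored, and its viability slips. For a live culture I'd use 0.5% agarose, even with CAR T cells, which still reach their targets.

But that problem needs cells that can come free or die during the run. Mine will already be dead and cross-linked to their surroundings before they meet the pump. There is no survival to improve and no mobile population to retain, so comparing mounts would buy nothing. I'll load the cubes between sponges and start the dye.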